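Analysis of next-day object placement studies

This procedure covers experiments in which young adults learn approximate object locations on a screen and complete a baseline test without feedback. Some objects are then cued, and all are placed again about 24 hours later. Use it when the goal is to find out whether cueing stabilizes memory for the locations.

A hurried analysis of distance from the targets can report no benefit when cues have in fact steadied people's answers. About three in four delayed placements lie nearer the person's baseline response than the correct location, so stability must be measured from that response.

1. Record the primary score before comparing conditions, so that the outcome cannot influence the choice. For stability, use drift as defined below.
2. Filter out wild baseline guesses, because they do not mark a remembered location.
3. Match cued and uncued objects on baseline error, so that initial learning is comparable.
4. Compute drift as the straight-line distance between each object's baseline and delayed placements. Do not substitute delayed error minus baseline error, since two equally wrong answers can lie far apart.
5. Compute error as the distance from the delayed placement to the correct location, because consistency does not establish correctness.
6. Average both scores per person and condition, and publish both comparisons. Draw conclusions about stability from drift, and conclusions about accuracy from error.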